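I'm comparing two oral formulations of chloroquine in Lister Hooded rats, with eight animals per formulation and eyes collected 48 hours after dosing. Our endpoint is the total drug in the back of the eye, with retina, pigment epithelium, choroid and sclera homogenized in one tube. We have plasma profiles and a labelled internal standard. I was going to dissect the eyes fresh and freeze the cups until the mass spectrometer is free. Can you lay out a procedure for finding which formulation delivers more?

Fresh dissection is right for this endpoint. Chloroquine in pigmented rats does cause trouble when someone needs a value for the retina alone. The drug concentrates in melanin, so a trace of adhering pigment can multiply the apparent retinal level, and a 90-minute formalin fixation helps the layers part. You are putting all those layers in one tube. Pigment stuck to the retina belongs in your sample anyway, and fixing would only give you another recovery to validate.

1. Settle the extraction before collecting, because much of your drug will be bound to pigment. Mix 1 µM chloroquine with 1 mg/mL melanin for two hours, centrifuge, and test solvents on the pellet. Ethanol:water (4:1) can leave most of a strong binder behind, so also try it with 100 mM ammonium hydroxide.
2. Alternate animals from the two groups at necropsy, keeping each close to its 48-hour mark. If you want ocular fluids, draw them straight after euthanasia while the eyes are in place.
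3. Enucleate and trim away muscle, fat and the optic nerve stump, keeping the tissue cold.
4. Open each globe along the limbus and discard the cornea, lens and vitreous. Remove the iris and ciliary body completely, since they hold drug and lie outside your endpoint.
5. Transfer the entire cup, including any loose fragments of its layers, to a preweighed tube. Record the tissue weight and freeze it.
6. Homogenize with your internal standard and chosen solvent. Assay both groups in the same run, with matrix-matched calibrators and quality controls.
7. Multiply tissue concentration by tissue weight to obtain the amount per cup. If you assay both eyes, average them so that each rat counts once.

Compare the formulations using the ratio of geometric means and its confidence interval, and describe the result as total posterior segment content at 48 hours.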